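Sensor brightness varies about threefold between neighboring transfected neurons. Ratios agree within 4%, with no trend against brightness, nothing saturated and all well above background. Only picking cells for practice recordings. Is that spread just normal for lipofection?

Yes, a threefold spread is entirely normal for lipofection, mostly because neurons take up different amounts of plasmid. Ratios within 4% and no trend against brightness show that the ratio is canceling out expression level as it should.

Go ahead and pick healthy-looking cells with smooth somata and unbeaded processes. Those of middling brightness are convenient because you can keep the same exposure from cell to cell.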